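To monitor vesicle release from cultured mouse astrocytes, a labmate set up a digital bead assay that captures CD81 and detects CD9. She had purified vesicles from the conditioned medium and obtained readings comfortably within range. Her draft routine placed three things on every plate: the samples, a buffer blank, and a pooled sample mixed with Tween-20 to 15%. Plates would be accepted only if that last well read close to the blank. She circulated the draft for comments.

That rule could reject good plates. Tween-20 probably produces extra membrane pieces bearing both markers, and it can raise the reading two- to threefold. The better-supported negative is a matched aliquot sonicated for about 20 minutes, kept cool and free of added detergent, so that few pieces retain both proteins. Load equal inputs and divide its blank-subtracted signal by the untreated pool's, looking for almost zero. Because this guidance rests on sparse evidence from plasma vesicles, she should verify it on astrocyte material at 0, 5, 10, 20 and 30 minutes.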